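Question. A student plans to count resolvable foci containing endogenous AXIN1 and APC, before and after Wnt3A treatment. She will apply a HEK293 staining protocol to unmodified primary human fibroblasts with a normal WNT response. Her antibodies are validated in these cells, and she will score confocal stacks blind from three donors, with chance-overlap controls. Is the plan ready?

Model answer. Shared location can deceive when a cell's transforming protein lumps pathway components together. In HEK293, adenoviral E1B-55k can do this to endogenous AXIN1, APC, DVL2 and tankyrase, typically making one 1–4 µm perinuclear aggregate. Because reports conflict and position proves nothing, users of that line should check by co-staining, separate scoring, knockdown and comparison with E1B-negative cells.

This student, however, has borrowed only the protocol. Her untransformed fibroblasts have intact WNT signaling and no E1B-55k, exactly the conditions preferred for describing normal cells. Even a focus beside the nucleus could not be this aggregate. She should proceed as planned, counting all resolvable double-positive foci and comparing treatments within each donor.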